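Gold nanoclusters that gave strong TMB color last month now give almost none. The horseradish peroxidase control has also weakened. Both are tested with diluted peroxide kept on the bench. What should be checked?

Check the peroxide first. Dilute peroxide decomposes on the bench, and clusters need far more of it than HRP does, so they would fail first. Make a fresh dilution from refrigerated 30% stock and compare old and new with both catalysts, including a catalyst-free blank. To verify the stock, a 10 mM dilution should read about 0.44 at 240 nm in a 1 cm quartz cuvette.

If both remain weak, replace the TMB and remake the buffer, checking its pH and avoiding azide. If only HRP recovers, the clusters may also have aged, so look for precipitate or changed fluorescence and compare with a fresh batch.

From now on, dilute peroxide on the day you use it.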